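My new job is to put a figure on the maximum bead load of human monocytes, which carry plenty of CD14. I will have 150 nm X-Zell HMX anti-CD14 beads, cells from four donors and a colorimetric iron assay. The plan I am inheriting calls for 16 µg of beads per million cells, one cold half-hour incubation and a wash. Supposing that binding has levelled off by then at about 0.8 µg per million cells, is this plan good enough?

A quick answer of 0.8 µg could understate the maximum two- or threefold. With these beads and cells, binding can stop rising at a third to a half of the attainable load. Having 15.2 µg left over looks reassuring, but the plateau goes up with dose, so those leftovers cannot tell me that the monocytes are full.

I need to keep supplying beads until the load stays put.

First, I will set up four tubes per donor, to be stopped after one, two, three and four rounds. Each starts with 10^6 cells and 16 µg of beads in 100 µL of PBS with 5% BSA. A round lasts 30 minutes at 4 °C, with mixing every 10 minutes.

Between rounds I will pellet and resuspend the cells, adding 48 µg of beads for the second and 16 µg for each one afterwards. Loading can flatten by the third, which means five times the beads and three times the incubation time. The fourth checks that, and I will add a fifth tube with a doubled final dose.

To read each tube, I will dilute it to 10 mL, wash twice at 300 × g for 10 minutes, count the cells and assay iron. My standards will contain 1–9 µg of beads with two million blood mononuclear cells. CD14-negative cells must go through the same schedule, because background builds up and aggregates pellet too. I will subtract their signal round by round.

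I don't know why the first plateau falls short. Running out of the best-binding beads and slowing through crowding are both only possibilities. Nor can I claim that three rounds outperform 80 µg given once for 90 minutes.

I will revise the plan and report each donor's maximum only when the extra round and higher dose add nothing, continuing the rounds if they do.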